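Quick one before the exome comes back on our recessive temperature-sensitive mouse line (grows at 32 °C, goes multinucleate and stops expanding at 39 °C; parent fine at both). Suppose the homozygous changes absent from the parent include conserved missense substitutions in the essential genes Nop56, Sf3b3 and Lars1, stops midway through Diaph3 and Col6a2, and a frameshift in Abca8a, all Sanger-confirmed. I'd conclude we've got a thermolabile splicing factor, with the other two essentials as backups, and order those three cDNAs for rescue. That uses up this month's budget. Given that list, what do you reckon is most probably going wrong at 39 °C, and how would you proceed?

Temperature sensitivity suggests a missense protein that unfolds when warm, which makes the three essential genes attractive. However, the same growth pattern would arise if a protein were missing altogether and the process it supports could cope without it only in the cold. The truncations therefore remain candidates, and the cellular phenotype has to decide among them.

Multinucleation most directly suggests that cells keep growing and entering mitosis but fail to divide. Failure of Lars1 or Nop56 should mainly restrict protein synthesis or ribosome production, giving arrested cells with one nucleus. Sf3b3 is more plausible because defective splicing can disturb mitosis, but that route is indirect. Sanger confirmation establishes that these substitutions exist without showing that any is harmful.

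Among the truncated genes, Col6a2 encodes a matrix collagen and Abca8a a transporter, neither with an obvious role in division. Diaph3 encodes a formin that builds actin filaments for the contractile ring. A homozygous stop midway should trigger transcript decay or remove much or all of its actin assembly domain. Growth at 32 °C is compatible with that loss, since other formins could sustain a marginal ring that fails at 39 °C.

The most probable explanation is thus heat-sensitive cytokinesis caused by loss of Diaph3. This is an inference, but it fits considerably better than a thermolabile splicing factor. The first purchase should be wild-type Diaph3 cDNA, with the other three deferred. It should be expressed at modest levels, since excess formin can itself disturb actin, and compared with empty vector at both temperatures. Restored expansion with single nuclei at 39 °C would identify the cause.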